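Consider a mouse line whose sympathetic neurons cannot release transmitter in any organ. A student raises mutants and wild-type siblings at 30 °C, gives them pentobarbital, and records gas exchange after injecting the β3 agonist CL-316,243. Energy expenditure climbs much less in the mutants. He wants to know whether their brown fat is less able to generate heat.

Whole-animal thermogenesis depends on oxygen delivery as well as working fat.

**Why might his result mislead?** Anesthesia depresses breathing and circulation, and the mutants probably cannot compensate, although direct evidence is lacking.

**What should he change?** He should measure awake mice at 33 °C, with 90 minutes of acclimation and a saline injection to assess handling. After equal settling time, he should inject the agonist (1 mg/kg subcutaneously) and compare sustained rises above baseline.

**What if a deficit persists?** He should measure brown fat respiration ex vivo. Normal respiration, depot mass, and thermogenic proteins point to a cause elsewhere.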